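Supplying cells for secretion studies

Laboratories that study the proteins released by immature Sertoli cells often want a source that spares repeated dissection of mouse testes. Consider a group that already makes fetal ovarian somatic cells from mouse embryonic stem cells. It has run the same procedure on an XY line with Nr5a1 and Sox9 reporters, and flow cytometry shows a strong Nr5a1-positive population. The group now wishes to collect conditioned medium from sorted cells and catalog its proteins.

The telling detail is that the XY line went through an unchanged ovarian procedure. Nr5a1 marks gonadal somatic cells of either sex, and these will be rich in Foxl2 and poor in Amh. Obtaining Sertoli-like cells requires WNT inhibition from day 4.

1. Induce epiblast-like cells for 42 hours. Thereafter use supplemented Glasgow's medium, preferably with 10% KnockOut Serum Replacement, although 15% works.
2. Aggregate on day 0 with 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. The CHIR99021 is needed to induce Nr5a1.
3. On day 2, supply 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.
4. On day 4, change to **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9**. Leave IWR1 out of some wells as a control.
5. Harvest near day 8, since day 6 cells are incompletely differentiated.
6. Collect Nr5a1-high, Sox9-high, PDGFRα-negative cells, excluding the Nr5a1-low, PDGFRα-positive interstitial fraction.

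The fourth step decides the outcome. A customary 2 μM dose of IWR1 is tenfold below the established condition, and the minimum effective dose is unknown. Extra FGF9 cannot replace the inhibitor. BMP4 stays despite its pro-ovarian role in embryos, because functional Sertoli-like cells form in its presence and blocking it is untested.

Before collecting medium, compare Nr5a1-positive cells from treated and control wells. Amh, Dhh and Hsd17b3 should rise, while Foxl2, Fst and Rspo1 should fall. Controls should have almost no Nr5a1-high, Sox9-high cells. Stain for AMH and PAX8 as well, because Pax8-positive supporting-like cells also express Sox9.

Function is tested by injecting the cells into neonatal tubules, ablating host Sertoli cells and looking for spermatids in donor-lined tubules after five to seven weeks of culture. That evidence is limited to one line, so verify key secreted proteins against primary cells.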